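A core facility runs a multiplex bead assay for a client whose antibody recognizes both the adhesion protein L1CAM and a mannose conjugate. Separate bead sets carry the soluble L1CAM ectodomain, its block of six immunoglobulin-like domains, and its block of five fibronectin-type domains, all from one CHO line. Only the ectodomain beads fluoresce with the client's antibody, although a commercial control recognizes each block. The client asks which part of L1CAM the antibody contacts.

**1. What belongs in the next bead panel, and why?**

All eleven individual domains belong there, together with both blocks and the ectodomain. This choice matters most, because strong binding to a domain can be hidden in a larger piece made by the same cells. The evidence comes from a handful of antibodies and cannot predict which domain, if any, will respond.

The facility should purchase ready-made domains first and preferably include two controls recognizing different epitopes on each. The existing controls validate only their own epitopes. The client's antibody should retain its original isotype, since reformatting can reduce binding.

**2. How can the facility learn which sugars matter?**

It should couple four antigen preparations to beads: untreated, incubated without enzyme, digested with PNGase F, and denatured with reduction. Signal that tolerates denaturation but declines after digestion supports glycan dependence. Partial digestion can leave some signal.

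It should then compare normal antigen with antigen from GnTI-deficient cells, confirming the expected drop in mass. These cells make no complex glycans, so reduced fluorescence points to processed structures. Even an antibody that recognizes mannose may need them.

**3. Suppose one domain lights up. What turns that into a mapped site?**

The facility should make a separate knockout of every N-linked site in that domain, including complex-type positions, and run antibody dilutions. Relative binding equals the area under the mutant curve divided by the area under the unmodified curve. Reductions nominate contacts, while gains may reflect removal of a shielding glycan. Site-specific mass spectrometry checks whether nominees carry the predicted class.

Because fragments can also give misleading positives, the nominees must be removed individually and jointly from the ectodomain, and a version lacking the region must be tested. Loss of binding supports the assignment. No change leaves either incidental fragment binding or compensating sites possible, and the report should then state only isolated-domain binding with a probable glycan contact.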